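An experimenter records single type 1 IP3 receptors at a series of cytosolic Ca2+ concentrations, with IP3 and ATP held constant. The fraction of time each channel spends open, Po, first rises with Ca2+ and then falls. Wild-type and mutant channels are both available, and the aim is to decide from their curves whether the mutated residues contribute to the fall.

Set free ATP near 100 µM before comparing the curves. This choice follows from how they arise.

Each curve reflects Ca2+ activation and Ca2+ inhibition, and free ATP tunes the receptor's Ca2+ sensitivity. The gap between genotypes can therefore depend on ATP too.

Approximate ATP's fractional effect as [ATP]/([ATP] + EC50), with an EC50 of 150 µM. Mg-free 5 mM ATP gives about 0.97, whereas 100 µM gives 0.4. At saturation, a defective receptor can shut down normally, so overlapping curves cannot clear the residues. Changing IP3 leaves that saturation in place.

Hence use 100 µM Na-ATP, 1 µM IP3 and no Mg2+, then repeat at 5 mM ATP. Lower ATP largely preserves peak Po but moves the curve rightward, so span 0.05 to 300 µM buffered, measured free Ca2+.

Fit each limb with Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p), where A1 and A2 are asymptotes, K is the midpoint and p is the slope. A raised falling limb with unchanged activation indicates weakened inhibition.

Masking is known for one site and its mechanism is unproven, so let the two ATP conditions test it for yours.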